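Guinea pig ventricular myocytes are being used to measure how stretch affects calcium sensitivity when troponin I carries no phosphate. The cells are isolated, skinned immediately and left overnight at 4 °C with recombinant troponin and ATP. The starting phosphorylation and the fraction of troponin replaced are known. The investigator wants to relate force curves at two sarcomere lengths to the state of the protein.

Let P be the initial phosphate per troponin I and f the fraction replaced. Surviving native protein contributes (1 − f) × P, assuming it keeps its phosphate. If incoming molecules each gain an average of q phosphates from retained kinases, the total becomes (1 − f) × P + f × q.

Better exchange shrinks only the first term, while kinase inhibitors shrink only the second. Dephosphorylating beforehand leaves both pools exposed all night. Cold and the absence of added cAMP do not ensure that q is zero, and the total can approach one. Removing phosphate after exchange reduces both terms together.

Therefore, wash the exchanged cells three times in rigor buffer to remove ATP, and three times in EGTA-free rigor buffer containing 1 mM MnCl₂. Treat with 3,000 units/mL lambda phosphatase for sixty minutes at room temperature. After three ten-minute washes in relaxing solution, measure without delay.

The q term is inferred from limited rat work, so check these cells by Phos-tag, seeking under 0.1 mol Pi/mol. Other myofilament proteins also lose phosphate, which may influence the stretch response.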